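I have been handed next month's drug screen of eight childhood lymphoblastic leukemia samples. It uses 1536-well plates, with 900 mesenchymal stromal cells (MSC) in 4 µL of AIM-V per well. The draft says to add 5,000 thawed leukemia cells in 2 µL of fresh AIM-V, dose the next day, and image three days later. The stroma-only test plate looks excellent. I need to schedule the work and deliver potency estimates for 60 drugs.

The detail that stops me is the fresh AIM-V carrying the leukemia cells. That addition can lift healthy stroma into clumps and spoil the counts, even with lymphoblastic samples. The test plate cannot reassure me, because stroma alone stays attached.

I will seed extra MSC dishes six days before thawing. Three days before thawing, at about 70% confluence, I will rinse them with PBS and switch to AIM-V. Washed MSC go into the assay plates on the day before thawing.

On the day itself, I will centrifuge the dish medium and use the supernatant at once, undiluted, to suspend the leukemia cells at 2.5 million per mL. Gently adding 2 µL to the existing 4 µL gives one third conditioned medium. Dosing and imaging stay as drafted.

I will look for holes before dosing and at readout, and reserve vials to repeat strongly detached screens. The supporting evidence is limited, so I will also plate several samples in both media and check that viability and potency agree where both layers survive.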